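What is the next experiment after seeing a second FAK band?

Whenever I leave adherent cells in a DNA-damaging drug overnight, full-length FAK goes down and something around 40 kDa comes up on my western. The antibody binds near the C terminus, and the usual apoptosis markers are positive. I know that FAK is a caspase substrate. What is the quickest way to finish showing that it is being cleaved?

Best answer: The natural first move is to express FAK with its caspase sites mutated, but you could spend months on constructs and keep seeing that band. In some cell lines, genotoxic drugs turn on FRNK, which is FAK's C-terminal region made from its own transcript. Add unrelated loss of FAK, and the western looks just like proteolysis. Positive apoptosis markers fit either explanation.

Ask instead whether cells with no FAK can still make the band. Get a knockout with a disrupted upstream exon, make sure the internal FRNK promoter and downstream exons are intact, and apply your drug. If the band turns up, there was no parent to cut.

Back that up in your own cells. FRNK persists when QVD-OPh has demonstrably blocked caspases, and RT-PCR shows its unique first exon rising while FAK-only RNA holds steady. Deleting its specific noncoding region should abolish the band while sparing FAK. You would then need a separate explanation for the fading upper band.

If the small band depends on both FAK and caspases, make the mutants.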